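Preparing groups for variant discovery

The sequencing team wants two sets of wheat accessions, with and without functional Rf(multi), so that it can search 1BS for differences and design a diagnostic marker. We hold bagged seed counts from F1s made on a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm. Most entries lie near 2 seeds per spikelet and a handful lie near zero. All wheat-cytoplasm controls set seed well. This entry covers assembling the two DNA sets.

These counts arise from one candidate 1BS acting within a whole hybrid genome, so a zero can occur even with a sound restorer and fertile controls. Sorting on F1 counts could fill the negative set with functional alleles, causing the team to reject useful variants or chase irrelevant ones.

1. Assign accessions with restored F1s to the positive set, since they have demonstrated function. Leave the others unassigned.
2. Cross 1RS.1BL maintainer pollen onto their sterile F1s and genotype for 1B + 1RS.1BL offspring. This retests the same arm in the same cytoplasm and dose.
3. Count seeds per spikelet under bags, with single-dose restorer, sterile tester and wheat-cytoplasm checks to anchor the scale.
4. Move accessions that match the single-dose check, at roughly 2, into the positive set. Expect this to be common, but verify each one because the behavior is poorly documented.
5. Admit an accession to the negative set only after sterility survives more backcrosses and a second tester. If none qualifies, postpone marker design, because there is no established contrast to sequence.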